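To reveal a neuron's full shape, fly anatomists label it using a genetic driver line. A driver can apparently stunt the very branches it marks, possibly by being toxic, so that many bright examples all understate the normal reach.

To watch neurons fire, mouse researchers supply a fluorescent calcium sensor. High levels of a slow sensor make certain hippocampal cells overexcitable and can bring on seizures. In each case, a convincing signal comes from cells changed by the means of seeing them.

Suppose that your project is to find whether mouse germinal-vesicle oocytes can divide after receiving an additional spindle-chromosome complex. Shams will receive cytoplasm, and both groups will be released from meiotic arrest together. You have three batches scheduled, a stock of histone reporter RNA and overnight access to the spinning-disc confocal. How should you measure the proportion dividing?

Overnight movies would expose the working cell to your measuring tool throughout, and such tools can alter what they report. Here illumination takes the place of the driver or sensor, and stalled division could be the unnoticed effect. There is a further complication, because recipients may suffer more than shams, inflating the apparent defect. The evidence is slight and the mechanism untested, but it means that validating your settings on shams alone won't do.

Matched filming cannot exclude an artifact when a manipulation increases sensitivity to imaging. Score both groups unfilmed before claiming an arrest.

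1. Split each batch's recipients and shams between microscope and incubator, keeping reporter, medium and timing alike.
2. Count polar bodies in all four groups simultaneously, and confirm segregation on spreads.
3. Treat any shortfall in filmed shams as a sign of imaging or chamber stress.
4. Subtract the recipient proportion from the sham proportion in each condition, and credit the transfer alone with only the unfilmed deficit.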